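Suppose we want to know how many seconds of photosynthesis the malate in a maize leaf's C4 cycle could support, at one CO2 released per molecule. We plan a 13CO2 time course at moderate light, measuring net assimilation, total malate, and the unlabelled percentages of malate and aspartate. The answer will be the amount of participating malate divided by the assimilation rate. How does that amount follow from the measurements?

Let a fraction f of malate be active, with the remainder essentially unlabelled over 0–20 s. Now assume that active malate shares aspartate's unlabelled percentage, x. Extraction mixes both portions, so malate's unlabelled percentage is

y = 100(1 − f) + fx.

Fitting those early samples gives intercept a, so f = (100 − a)/100.

By 30–60 min, slower malate has labelled too, so 100 minus the unlabelled plateau can exceed twice the early percentage. Laboratories find differing gaps, some small, so compute both. Use f times total malate for the reserve, and let the plateau set its maximum.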